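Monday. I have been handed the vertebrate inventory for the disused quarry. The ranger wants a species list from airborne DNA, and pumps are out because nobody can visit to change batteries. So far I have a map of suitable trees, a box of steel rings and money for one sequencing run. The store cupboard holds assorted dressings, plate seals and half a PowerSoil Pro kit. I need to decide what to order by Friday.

Using up the cupboard is tempting, but I need DNA that amplifies, and that depends on surface and kit together. The seals would hold dust, then probably give me multiple non-specific bands that inhibitor removal wouldn't cure. Paraffin dressings are no bargain either.

I'll order dry sterile cotton gauze and DNeasy Blood & Tissue, which should give around double the taxa I could get from paraffin. The kit matters: Zymo Quick-DNA could cost me nearly half my list, and PowerSoil more.

I'll mount 7.5 cm squares on decontaminated rings and hang eighteen, since a dozen may still miss species. After two days they go to −20°C. Each gets lysed whole for an hour, without beads, and eluted twice with 50 µL, standing five minutes before the first spin. Then I'll run general vertebrate primers and mammal primers with a human blocker, pooling triplicates.

Support for this pairing is narrow, and some of cotton's edge may reflect area or mounting. I'll check gels before buying libraries, then see whether wild taxa level off as collectors accumulate.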